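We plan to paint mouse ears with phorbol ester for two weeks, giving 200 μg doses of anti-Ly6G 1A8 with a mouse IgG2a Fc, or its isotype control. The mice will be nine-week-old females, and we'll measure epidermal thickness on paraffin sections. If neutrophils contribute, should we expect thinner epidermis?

You are treating a removal from a living animal as a simple subtraction. Other populations can grow when one is taken away, and if they do similar work, the readout reflects both changes.

Here the other population is monocytes, which also inflame skin. They could conceivably keep the epidermis thick, and you would wrongly dismiss neutrophils. They might also create a difference themselves, so I can't promise a direction.

In this model, murinized 1A8 can clear neutrophils completely while raising monocytes in blood and skin, for unknown reasons. Look for gains as well as losses. Count both populations per microliter of blood throughout dosing and per ear at the end, gating without the masked Ly6G. If monocytes exceed those of your inflamed controls, repeat with rat 1A8 and its own isotype group. It depletes less efficiently, so confirm that skin neutrophils fall substantially, and that monocytes stay level, before interpreting thickness.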